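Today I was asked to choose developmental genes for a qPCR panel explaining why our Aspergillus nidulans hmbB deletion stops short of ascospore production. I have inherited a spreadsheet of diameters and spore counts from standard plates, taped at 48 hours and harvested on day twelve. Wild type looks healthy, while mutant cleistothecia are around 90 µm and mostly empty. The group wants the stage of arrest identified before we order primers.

The panel assumes a fixed arrest, and these plates cannot establish one. An hmbB deletion looks almost barren under tape, and also on unsealed agar of ordinary depth. Given deep agar and no seal, it can build some normal-sized cleistothecia. I could end up choosing genes to explain our plate setup.

I therefore need a new baseline. I will grow isolated colonies of the mutant and its veA-matched parent on 40–45 mL of complete medium per 9 cm dish, lidded but never sealed, at 37 °C in the dark. Taped and ordinary unsealed sets will check the effect in our dishes, since the evidence is slim and oxygen's role is only inferred.

Day twelve is also too early. I will harvest at two, four and six weeks, crushing at least ten cleaned perimeter bodies individually and tallying the miniature class separately. I expect roughly ten thousand spores per large body by week four and tenfold more by week six, when essentially none will be alive. Plating at least 100,000 per harvest will track that decline.

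If the edge bodies fill, our panel should address delayed maturation and spore survival. The primers can wait.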